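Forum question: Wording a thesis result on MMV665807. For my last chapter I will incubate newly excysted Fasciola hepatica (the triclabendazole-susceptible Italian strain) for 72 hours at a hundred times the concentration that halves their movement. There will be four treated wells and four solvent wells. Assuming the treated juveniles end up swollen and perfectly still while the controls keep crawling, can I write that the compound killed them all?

Best answer: A movement score reaches zero as soon as a fluke stops contracting, even if its membranes and enzymes are still sound. MMV665807 does exactly this to Italian-strain juveniles. They swell and lie still, but most stain alive after three days, even at roughly ten times your planned dose. Your observation would support "complete motility inhibition, survival not determined".

To measure death, add killed-control wells, for which 40 µM triclabendazole over 72 hours is the first choice. Directly after your last observation, give all wells three washes of phosphate-buffered saline at 37°C. Leave the flukes in 60 µL of fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes, dark and at 37°C, then image both channels. Count green-only as viable, red-only as dead, and unclear ones apart. Unless solvent controls are green and killed controls red, repair the stain first.

Staining cannot tell you whether the green flukes would eventually recover. Describe them as "immobilised but viable at 72 hours", and attribute deaths to MMV665807 only if they exceed the solvent control across your replicate wells.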